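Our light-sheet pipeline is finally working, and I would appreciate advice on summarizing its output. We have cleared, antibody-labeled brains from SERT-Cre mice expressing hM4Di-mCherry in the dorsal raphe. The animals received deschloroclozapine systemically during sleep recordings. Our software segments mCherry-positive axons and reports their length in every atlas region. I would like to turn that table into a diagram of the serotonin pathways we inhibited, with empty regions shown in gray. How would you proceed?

Label that table as detectable receptor distribution, and obtain a separate projection map. Whole-brain imaging still misses axons carrying too little fusion protein, even with antibodies. Your ligand reaches raphe cell bodies, so serotonin output could fall in regions you would color gray.

Co-express a cell-filling GFP with the receptor, or use unfused mCherry brains matched for serotype, promoter, titer, volume, coordinates and expression time. Confirm that the labels mark similar raphe populations. Then keep clearing, staining, imaging and segmentation matched, and compare region by region. Evidence for this mismatch is limited and qualitative, so its extent in serotonin neurons needs this direct check.

Draw every region reached by either label as potentially affected. Where the maps agree on a restricted pattern, you can claim preferential targeting. Reserve "spared" for regions where you have compared serotonin release with and without ligand and found it unchanged. Assigning a sleep effect to one projection would require restricting receptor expression to those neurons and repeating the recordings, with their collaterals still exposed.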